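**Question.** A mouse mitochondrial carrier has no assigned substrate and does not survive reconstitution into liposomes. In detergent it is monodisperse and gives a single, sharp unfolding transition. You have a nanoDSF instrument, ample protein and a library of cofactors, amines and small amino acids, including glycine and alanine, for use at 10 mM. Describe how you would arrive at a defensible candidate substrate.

**Model answer.** Failed reconstitution might suggest misfolded protein, but the monodispersity and sharp transition indicate material suitable for melting experiments.

The difficulty is that stability must stand in for recognition. Any indirect readout of this kind also responds to compounds that act on proteins broadly, and their effects can be both reproducible and dose dependent. Simply selecting whatever exceeds buffer would therefore overcall ligands, and here no transport assay would expose a mistaken assignment to amino acids.

In particular, 10 mM glycine or alanine can raise a mitochondrial carrier's Tm by approximately 0.5–1°C nonspecifically, through a mechanism that remains unknown. Their likeness, and negative results elsewhere in the library, do not make them candidates.

I would screen independent preparations, calculating ΔTm as Tm with compound minus Tm without. I would then retest every hit at 10 and 50 mM on the target and on the phosphate, dicarboxylate and oxoglutarate carriers, provided that their substrates are unrelated to the hit. Conditions would be matched and each protein would supply its own baseline. Shared stabilization would be classed as probably nonspecific. A shift confined to the target would support binding, and I would seek genetic or metabolomic evidence before proposing transport.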